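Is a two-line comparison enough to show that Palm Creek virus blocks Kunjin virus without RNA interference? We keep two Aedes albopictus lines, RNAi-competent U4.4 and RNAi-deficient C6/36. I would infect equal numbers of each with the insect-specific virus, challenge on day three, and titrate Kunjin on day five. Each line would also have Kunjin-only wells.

**Best answer:** The standard reasoning says that a block surviving in C6/36 cannot need RNAi, but it assumes that both lines tolerate the first infection. Neither counting cells nor running Kunjin alone tests that.

Binjari virus, another normally harmless insect flavivirus, cuts C6/36 viability by more than half in around four days, and a second flavivirus then hardly grows. Sick cells are likely to be part of the reason. The damage is established for Binjari and one derivative, so find out whether Palm Creek virus behaves similarly.

Set up triplicate Palm Creek-only and mock wells of each line for days three and five. Examine them under the microscope, then run MTT assays, expressing viability relative to the same line's mock. If C6/36 fares clearly worse, or both fare badly, your comparison is confounded, whatever is actually holding Kunjin back.

If both do well, confirm that doubly infected wells do too and that intracellular Palm Creek loads are similar, then proceed. If any check fails, take your exclusion estimate from healthy RNAi-competent cultures and make no claim of RNAi independence.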